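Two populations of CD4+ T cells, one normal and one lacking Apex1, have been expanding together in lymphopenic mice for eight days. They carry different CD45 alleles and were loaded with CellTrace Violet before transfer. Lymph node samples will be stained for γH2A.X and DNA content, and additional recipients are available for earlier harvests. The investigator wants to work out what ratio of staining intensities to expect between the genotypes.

Begin with the source of fluorescence. Kinases phosphorylate H2A.X at breaks and stressed forks. As a simple model, let f be the fraction of surviving cells that cycle vigorously, s their added signal, and b the resting signal. Mean intensity is then b + fs, giving:

R = (b + f_KO × s_KO) / (b + f_WT × s_WT).

Healthy expanding T cells have large f and s, so the denominator is high. Abasic sites have no term of their own, because they leave the backbone continuous. This is why predicting from lesion numbers fails.

Apex1 loss lowers f through poor division and death, and plausibly lowers s by removing incisions. Fork collapse could add signal, but should not be assumed to compensate. Hence predict R below one.

Calculate R within each mouse, since the evidence is limited and laboratories differ. Recalculate within matched division and DNA-content gates. A ratio returning to one suggests reduced cycling, while a persisting gap favors reduced signaling.

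Finally, measure what the equation omits. Around day five, expect more aldehyde-reactive probe binding and more apoptosis in knockout cells.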